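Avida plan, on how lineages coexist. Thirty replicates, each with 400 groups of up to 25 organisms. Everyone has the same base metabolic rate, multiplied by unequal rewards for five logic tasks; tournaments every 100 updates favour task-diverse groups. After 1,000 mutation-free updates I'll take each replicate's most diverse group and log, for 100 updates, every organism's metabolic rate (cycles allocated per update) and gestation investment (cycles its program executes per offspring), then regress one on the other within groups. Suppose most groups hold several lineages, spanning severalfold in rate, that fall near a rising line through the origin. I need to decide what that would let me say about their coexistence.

Let's start with the units. If we divide cycles per update by cycles per offspring, we get offspring per update. Points on one line through the origin share that ratio, so a lineage that receives three times the cycles also spends three times as many on each offspring, and reproduces just as often.

Could Avida force that line on us? Metabolic rate comes from the base rate and task rewards, while gestation depends on the instructions executed before division. If the base rate scaled with genome length, we would get some proportionality automatically, but here it is the same for everyone. Tasks do cost instructions, which could give a loose positive correlation. To explain our result, though, those costs would have to match unequal, multiplicative rewards over a severalfold range, despite the copying overhead. Nothing imposes that, and a highly rewarded program is free to replicate quickly.

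We should also ask whether we have simply picked survivors. We chose the most diverse groups after 1,000 updates without mutation, so lineages with mismatched rates have had time to disappear. That sorting is part of how the balance arises, and it doesn't make the measured equality false. It does limit us to describing these groups. Equal rates also leave drift, which matters among 25 organisms, while the tournaments can keep replacing groups that lose task diversity.

So we can say that the coexisting lineages have nearly equal replication rates, because longer gestation offsets higher metabolic rate, and that this slows competitive exclusion within groups. We can report each lineage's ratio to show how close the match is. This is an equalising mechanism, consistent with group selection preserving diverse, well-matched combinations. Claiming that a rare lineage recovers, or that coexistence lasts without tournaments, would take a separate perturbation.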